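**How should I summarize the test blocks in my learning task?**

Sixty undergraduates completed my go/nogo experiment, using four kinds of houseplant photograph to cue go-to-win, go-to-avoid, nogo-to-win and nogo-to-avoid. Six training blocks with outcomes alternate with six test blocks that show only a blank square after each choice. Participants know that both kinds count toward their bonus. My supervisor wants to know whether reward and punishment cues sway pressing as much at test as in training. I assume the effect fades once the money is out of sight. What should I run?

Split the data by block type and plot all four conditions, expecting a larger Pavlovian bias at test. When outcomes disappear, people tend to cut back on pressing mostly for punishment cues. Go-to-avoid gets worse, nogo-to-avoid gets better, and go-to-win hardly moves. The bias can grow by roughly two fifths while total accuracy edges upward, so a single test average could easily seem to confirm your assumption.

Here is the full analysis.

1. Make a table of accuracy by participant, condition and block. Your bias index is (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win).
2. Assign +0.5 to nogo, avoid and test, and −0.5 to go, win and training. Center block number.
3. Run a mixed model with fixed effects `action * valence * block_type * block_number` and participant random effects. Your target is `action:valence:block_type`, which is positive if bias is greater at test. Give it a random slope if the data support one.
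4. Examine the time trend. Each test follows its training block, and bias can grow with practice.
5. Tabulate how each condition changes, along with total accuracy and go minus nogo accuracy. Use only training blocks for comparisons with experiments that always show outcomes.
6. Repeat the fit as a logistic regression on single trials to see whether the effect survives a change of scale. Also contrast test blocks with adjacent training blocks, in case learning is curved.

Be careful about the explanation. Your photographs keep their value while actions lose their visible effects, which might make people feel less in control. They might also just become reluctant to press, with go-to-win protected by its ceiling. To distinguish these accounts, compare learning models that let go bias, Pavlovian weight or both differ at test, and collect control ratings next time.

Support for this prediction is still slim and comes from healthy young adults, so rely on your own confidence interval for its size.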